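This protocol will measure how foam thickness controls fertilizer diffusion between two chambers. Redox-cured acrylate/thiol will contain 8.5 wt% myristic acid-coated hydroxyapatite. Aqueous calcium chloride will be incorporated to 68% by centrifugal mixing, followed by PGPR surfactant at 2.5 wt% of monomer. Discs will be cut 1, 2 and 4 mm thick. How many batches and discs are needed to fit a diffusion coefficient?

Comments: The fit assumes continuous water channels, and those rely on a low-dose additive introduced after particles have enclosed the droplets. Ingredients that come so late can be ineffective, probably because little gets past the enclosing layer. With PGPR held outside the hydroxyapatite shells, your discs may contain isolated water pockets. Transport would be slow and dominated by walls or chance cracks, and replication would only sharpen a misleading coefficient.

Adding PGPR just before the last water can open the pores, whereas adding it at the start can prevent a stable emulsion. Not all laboratories find this, so confirm it before fixing the sample size.

1. Disperse particles and initiator in the monomers without PGPR, using the centrifugal mixer at 2,500 rpm for 2.5 minutes.
2. Combine the PGPR with an equal mass of thiol, deducted from the total.
3. Incorporate two of three water portions by shaking in 25-second bursts. The centrifugal mixer may fail at this stage.
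4. Add the diluted PGPR, shake in the remaining portion, and cure.
5. Compare with equal-dose early and final additions, looking for windows by electron microscopy.
6. Make three independent batches by whichever order gives connected pores, and use their scatter at each thickness to set the replication.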